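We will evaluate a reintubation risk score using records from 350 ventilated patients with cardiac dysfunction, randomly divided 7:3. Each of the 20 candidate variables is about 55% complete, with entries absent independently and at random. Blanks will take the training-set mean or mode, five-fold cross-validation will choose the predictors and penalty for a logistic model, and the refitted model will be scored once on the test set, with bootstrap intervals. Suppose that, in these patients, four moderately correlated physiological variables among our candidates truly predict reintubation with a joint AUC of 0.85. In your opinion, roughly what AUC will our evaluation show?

If this evaluation understated the physiology despite clean cross-validation and an untouched test set, the cause would lie upstream of both. The AUC of 0.85 assumes that all four measurements are known, yet only about 9% of patients have all four, and about 24% have one or none. Mean filling makes an unrecorded abnormal value look ordinary. Training and test sets share this loss, so their agreement cannot reveal it, and the bootstrap only describes uncertainty around the reduced performance.

Some loss is essentially certain, but correlation cushions it because the observed variables carry part of the missing signal. As a rough calculation, four equally informative normal predictors correlated at 0.4 would each have an AUC near 0.78, and together would separate the outcome groups by 1.47 standard deviations. Replacing 45% of entries with means reduces that separation to about 1.2, or an AUC near 0.80. A collapse toward chance is therefore unlikely. Better imputation would recover only a little, since most of the loss comes from absent information.

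Learning the model costs something further. Assuming a reintubation rate of 15 to 20%, the 245 training patients provide roughly 35 to 50 events for choosing among 20 candidates. Even with penalization, imperfect selection and weighting would probably remove another 0.02 to 0.04. The 105 test patients provide only about 15 to 20 events, giving a standard error near 0.06, so a lucky split could still reach 0.85.

The evaluation will most likely show an AUC of roughly 0.77, with a 95% interval of about 0.65 to 0.89. That would fairly describe this score on similarly incomplete records, while understating what the four variables can do when measured. Demonstrating 0.85 would require substantially more complete measurements.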